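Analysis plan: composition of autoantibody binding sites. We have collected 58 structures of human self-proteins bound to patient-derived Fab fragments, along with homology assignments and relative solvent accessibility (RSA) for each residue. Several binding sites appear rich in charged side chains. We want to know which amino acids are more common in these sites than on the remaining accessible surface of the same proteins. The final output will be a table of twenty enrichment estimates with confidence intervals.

The reference set will be exposed non-epitope residues, as is usual for this question. That choice causes trouble when propensities are summed over spatial neighbourhoods to make a predictor that is judged over every residue. Such a predictor gains much of its power from surface-versus-core composition, so its background should include buried residues, and a separate exposure term does not fully replace them. Our output, however, is an estimate of enrichment relative to accessible surface. Including the core would mix that enrichment with the general tendency of charged residues to lie outside.

We will proceed as follows.

1. Calculate RSA on each biological assembly with the antibody removed, so that subunit interfaces are not mistaken for available surface.

2. Retain residues with at least 5% RSA, applying the same rule inside and outside binding sites.

3. Label retained residues within 4 Å of an antibody as epitope. Merge the known epitopes of each antigen and use its remaining surface as background.

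4. Down-weight redundant sequences so that frequently solved proteins do not dominate. Add one pseudocount per amino acid to each class, and convert the counts to frequencies.

5. Calculate L(a) = log[p_epitope(a)/p_surface(a)] for each amino acid a. Positive values indicate enrichment in binding sites.

6. Obtain 95% intervals by resampling whole homology families, because residues from related proteins are not independent observations.

7. Repeat with RSA cutoffs of 1% and 10%, and flag conclusions that depend on the cutoff.

Differences between epitopes and other surface are generally modest, and rare amino acids may have wide intervals. We will report all twenty estimates with their underlying counts and describe them as enrichment among exposed residues in this collection.
</situation-free>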